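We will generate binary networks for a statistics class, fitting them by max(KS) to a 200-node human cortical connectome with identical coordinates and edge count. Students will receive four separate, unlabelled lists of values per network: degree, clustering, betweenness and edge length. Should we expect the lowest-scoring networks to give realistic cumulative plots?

Comments: Density differences could distort the plots, but the edge counts match. The protocol does rely on a summary that ignores location, and such summaries mislead when readers infer that individual parts are correctly placed. With connectomes, max(KS) responds less to moved long edges than to moved short ones, even though long moves displace hubs more.

These students, however, get only unlabelled values. Hub location never enters their work, and the score measures precisely the gap between the curves that they will draw. Expect each curve to lie no further from the real one than the score. Proceed as drafted.

1. Compute the four KS statistics for each candidate.
2. Rank candidates by the largest of the four.
3. Export the lists from those with the lowest scores.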